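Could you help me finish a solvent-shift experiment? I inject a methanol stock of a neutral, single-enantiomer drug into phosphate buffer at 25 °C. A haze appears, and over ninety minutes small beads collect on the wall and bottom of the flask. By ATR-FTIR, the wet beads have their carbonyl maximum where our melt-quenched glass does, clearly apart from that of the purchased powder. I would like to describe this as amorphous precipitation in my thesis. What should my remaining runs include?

Your priority is an independent test for crystalline order. Infrared band positions reflect local molecular surroundings, which can be similar in a glass and in a polymorph you have never measured. Your carbonyl result therefore argues only against the purchased form. The bead shape adds little, since droplets can crystallize without losing their outline.

1. Collect the haze, wall deposit and sediment separately, starting just after injection and continuing through the ninety minutes. Crystals may appear in only one place, inside or outside the beads. Measure everything promptly while wet, and log pH.

2. Subtract the medium and compare the full usable spectrum with the glass and powder, including the C–H stretches if water absorption allows. Average about five differently oriented crystal preparations, since orientation affects intensities. Look for shifts, narrowing and extra shoulders.

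3. Examine every fraction by second harmonic generation (SHG) microscopy, however good the infrared match. Crystals of a single enantiomer lack an inversion center and can double the frequency of light, whereas a glass gives no bulk signal. Check for a narrow peak at half the laser wavelength to exclude fluorescence, and overlay a Raman map to establish that the signal comes from the drug.

4. Rotate the polarization before accepting a dark bead as negative, because an unfavorably oriented crystal can also look dark. If you have no access to SHG, use polarized microscopy or diffraction on the wet material.

5. Follow up suspected new forms with powder X-ray diffraction, noting any drying, which can itself change the form. Repeat the precipitation, as separate flasks may give different forms or mixtures.

Write "amorphous" only for fractions and times with both a full spectral match to the glass and no detectable order. Evidence on how often a band misleads in this way is thin, so let these checks decide for your compound.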